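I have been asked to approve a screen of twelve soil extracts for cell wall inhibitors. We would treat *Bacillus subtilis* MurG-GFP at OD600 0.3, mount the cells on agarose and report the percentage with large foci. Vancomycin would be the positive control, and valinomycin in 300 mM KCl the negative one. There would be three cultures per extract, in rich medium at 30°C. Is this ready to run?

I notice that we infer a drug's target from where a protein ends up. But a protein that keeps to one kind of membrane moves whenever that membrane is reorganised, whether or not its own pathway has been touched. A count of bright accumulations can lump together quite unrelated injuries.

MurG keeps to fluid microdomains. Valinomycin clusters these instead of dissolving them, probably because MreB bunches up when the potential falls and collects some of them. So our negative control will score as positive. We might discard a good run on that account, or drop the control and then report a merely depolarizing extract as a wall inhibitor.

The scoring has to change before I approve it. Large foci are common to valinomycin and the lipid II binders, so I need to know what accompanies them. I will add columns for small foci and cytosolic fluorescence, add nisin as a reference, and image at 10 and 30 minutes. Valinomycin should leave small membrane foci, vancomycin should remove them, and nisin should also send signal into the cytosol. Those patterns rest on one drug per class, so matches will be provisional. Promising extracts will go on to DiSC3(5) and GFP-MinD for depolarization, and GFP-MreB movement for wall synthesis.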